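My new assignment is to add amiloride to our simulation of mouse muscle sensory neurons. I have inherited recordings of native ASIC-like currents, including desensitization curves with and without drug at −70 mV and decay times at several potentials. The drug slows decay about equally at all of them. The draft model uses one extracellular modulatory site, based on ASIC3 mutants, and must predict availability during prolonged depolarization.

What stands out is that only decay was examined across voltage, although amiloride is a charged pore blocker. Decay cannot vouch for availability. In ASIC3, the slowing survives at positive voltage while block weakens and the steady-state shift almost vanishes. A fixed shift could be about five times too large there. The mutants do not rescue our assumption, since E79A and E423A alter drug-free desensitization and may leave binding untouched.

So I need fresh curves at −70 and +50 mV, with interleaved controls and unchanged calcium and pipette solution. I will rest cells at pH 8, condition for 20 seconds with or without amiloride, and pulse to drug-free pH 6. I should try longer conditioning and sample every 0.05–0.1 units near the midpoint, keeping some acidic points. Fitting normalized responses to 1/[1 + 10^(n(pH50 − pH))], with a free slope, will give each voltage's midpoint shift.

Block, decay and availability will then get separate voltage terms. Native channels may mix subunits, so I must verify the pattern, and measure intermediate potentials before interpolating.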